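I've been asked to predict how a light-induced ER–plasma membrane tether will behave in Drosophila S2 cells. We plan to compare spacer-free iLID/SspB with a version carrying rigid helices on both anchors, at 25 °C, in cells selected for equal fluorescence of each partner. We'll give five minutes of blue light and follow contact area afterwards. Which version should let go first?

Expression differences would be the obvious nuisance, but selecting on both partners deals with them.

My instinct is that a short leash keeps partners concentrated, so they rebind and hold longer. Yet that describes a single bond, and I'm altering the span of a whole crowd of bonds between two flexible sheets. A longer span could let bonds form where the sheets would otherwise be too far apart. There would probably be more of them, spread more widely, and that might outweigh any advantage to each short one.

If so, the helical version would keep the ER attached longer. My instinct would have us pick the worse off-switch, and perhaps stop filming while it was still releasing.

Argument alone can't tell me which effect wins. In cultured mammalian cells, though, longer rigid spacers make contacts assemble faster, become larger, disassemble more slowly and end further above baseline. The explanation is tentative, and I have no evidence for fly cells at this temperature. I'll write down that the spacer-free version should release first and more completely, and mark it as a suspicion.

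To settle it, I'll illuminate both identically and segment the plasma membrane partner, recording area fraction, mean size and density. If the pattern carries over, the helices should increase size with little change in number. I'll film recovery at non-activating wavelengths until it levels off, leave the plateau free in the fit, and compare half-times and residual fractions measured in these cells.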